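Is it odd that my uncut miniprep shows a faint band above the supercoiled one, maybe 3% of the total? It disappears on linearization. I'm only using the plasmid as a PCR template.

No, that's normal. It is most likely nicked, open circular plasmid, or possibly a little dimer. Both run above the supercoiled form and collapse into the same band when cut, and 3% is typical of a good miniprep.

Either form amplifies fine, so use the prep as it is. About 0.1 to 1 ng per 50 µL PCR is plenty. If you will be cloning the product, treat it with DpnI to reduce background colonies from the template.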